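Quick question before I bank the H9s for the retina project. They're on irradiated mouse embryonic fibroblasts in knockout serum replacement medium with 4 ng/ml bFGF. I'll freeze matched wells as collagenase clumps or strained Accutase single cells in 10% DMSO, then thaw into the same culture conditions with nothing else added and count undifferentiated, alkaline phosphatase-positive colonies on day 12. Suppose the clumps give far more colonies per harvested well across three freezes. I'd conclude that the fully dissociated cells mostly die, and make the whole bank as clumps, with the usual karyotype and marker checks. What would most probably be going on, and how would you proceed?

The bank needs to return undifferentiated H9 cultures reliably, and colonies recovered per harvested well measure that quite directly. The inference about cell death is less direct, so other causes of a colony deficit deserve consideration.

Straining can remove some cells, but should lose relatively few after a good Accutase digestion. Clumps and single cells are also different counting units, yet a well yields many more single cells than clumps, so comparable survival would favour the dissociated sample. Colonies founded by single cells start smaller, but twelve days should make most of them visible. Survivors could differentiate and lose alkaline phosphatase, although feeders and bFGF that support the matched clumps make this an unlikely main explanation. Three freezes also argue against an isolated handling accident.

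What remains is the familiar sensitivity of human embryonic stem cells to dissociation. Loss of E-cadherin contacts activates Rho and ROCK, driving excessive actomyosin contraction and apoptosis, with freezing adding further stress. No ROCK inhibitor is present at thawing, and this medium would not be expected to substitute for one. Clumps also suffer freezing injury, but their surviving cells keep their neighbours. Banking them should, if anything, reduce selection for abnormal variants that tolerate dissociation, and it poses no particular obstacle to retinal differentiation.

The proposed reading is very probably right: most fully dissociated cells die around thawing and replating. Go ahead and bank as clumps, with the usual karyotype and marker checks.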